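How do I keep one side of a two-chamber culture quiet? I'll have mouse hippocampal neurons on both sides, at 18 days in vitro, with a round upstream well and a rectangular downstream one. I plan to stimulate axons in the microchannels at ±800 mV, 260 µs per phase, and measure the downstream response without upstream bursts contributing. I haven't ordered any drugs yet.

Best answer: Whatever you add will sit at the open end of the very pathway you're probing. Opposing flow may reduce its entry, but if the pathway is vulnerable to it, any shortfall in that protection comes out of your signal. A health check that bypasses the pathway won't tell you.

That is the trouble with tetrodotoxin, which many people would order. With 1 µM upstream, expect only about one evoked response in ten to survive, while downstream spontaneous firing looks fine. The figure is rough, and the probable cause, drug seeping to the stimulated segments, hasn't been measured directly. You would badly underestimate your connection.

Order CPP and CNQX instead. They block NMDA and AMPA/kainate receptors, shutting down upstream network responses while the axons stay excitable.

First record a baseline of 200 pulses at 3-second intervals. Add both drugs upstream at 50 µM each, and keep the downstream surface about 2 mm higher. Measure the heights, since volumes will mislead you with differently shaped wells. Throw away the first 20 minutes, and do a sham medium exchange as a control. Repeat the train and count spikes per electrode from 10 to 300 ms in both chambers. Intrinsic or directly evoked spikes can remain upstream, but the network response there should be gone, with downstream counts staying near baseline.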